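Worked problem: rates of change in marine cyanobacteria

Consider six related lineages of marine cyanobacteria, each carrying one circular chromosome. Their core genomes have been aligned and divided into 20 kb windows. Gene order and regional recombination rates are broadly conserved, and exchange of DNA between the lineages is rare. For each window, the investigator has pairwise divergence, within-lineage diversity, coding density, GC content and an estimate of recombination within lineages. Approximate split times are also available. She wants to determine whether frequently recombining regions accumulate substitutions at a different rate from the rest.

The first decision is which windows belong together. On a linear chromosome, the ends may recombine heavily and diverge unusually fast. An excess of only a few percent can then make the overall covariance positive although the interior covariance is negative, and the middle half must be examined separately. A circular chromosome has no ends. Its first and last coordinates are a convention, and removing windows near them would waste data. The investigator should use the whole core alignment.

For divergence d, recombination X, substitution rate k and split time T,

Cov(d, X) ≈ Cov(ancestral diversity, X) + 2T·Cov(k, X).

Only the second term accumulates with time, which leads to the following procedure.

1. Plot divergence around the chromosome for shallow and deep splits, as a routine inspection of the data.
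2. For each pair, calculate the covariance between divergence and recombination over all windows.
3. Plot these covariances against T, and halve the slope to estimate Cov(k, X). Avoid substituting correlations, whose denominators also grow with time.
4. Compare the change with the diversity–recombination covariances in the living lineages. If it is far greater, larger ancestral populations are an unlikely explanation.
5. Repeat the calculation with coding density, for which constraint predicts an increasingly negative covariance. Check whether coding density or GC content accounts for the recombination trend.
6. Estimate uncertainty by resampling genomic blocks, with the same blocks used for every pair. Comparisons that span the same ancestral node carry nearly the same information.

A rising line indicates faster substitution where recombination is frequent, as GC-biased gene conversion or more efficient positive selection could produce. A falling line indicates slower substitution there, which is compatible with more efficient purifying selection. Neither pattern separates selection from mutation rate variation. The evidence across laboratories is mixed, so readers should establish the direction and its uncertainty in their own organisms.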